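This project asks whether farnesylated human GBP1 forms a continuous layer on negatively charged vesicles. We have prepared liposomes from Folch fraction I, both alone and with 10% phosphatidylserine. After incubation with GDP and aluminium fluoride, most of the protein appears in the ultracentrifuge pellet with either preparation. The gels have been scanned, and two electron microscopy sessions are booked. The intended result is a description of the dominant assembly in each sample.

The natural first analysis would be to call the pelleted fraction bound and photograph round particles as coated vesicles. We will not rely on that, because activated GBP1 buries its farnesyl groups in free polymers that sediment without lipid. We expect these to dominate both existing samples. Adding charge to Folch with phosphatidylserine or PI(4,5)P2 does not rescue binding.

1. The most important change is the lipid. We will add brain polar lipid extract as a positive control and Folch with 25% cholesterol, since both support binding. A reaction without liposomes will provide reference polymers.

2. Reactions will contain 10 µM protein and 0.5 mg/ml liposomes, extruded to 100 nm, in buffer with magnesium. Activation will use 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. GTP is unsuitable because its assemblies are transient.

3. Binding will be measured by FRET between Alexa Fluor 488 near the protein's C-terminus and 0.5% rhodamine-PE in the membrane. We will excite at 495 nm, subtract directly excited acceptor emission, and compare I590/(I590 + I520) before and after activation. Pelleting without a clear rise will point to free polymers.

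4. For each mixture that binds, protein will be titrated to the FRET plateau, expected near 10 µM on polar extract.

5. Samples will be diluted tenfold and negatively stained. We will search both vesicle edges and the background. Discs about 59 nm wide with a hub and ring, and stacks striped about every 8 nm, will be scored as polymers. A fringe about 28 nm thick following a vesicle will count as a coat if FRET agrees. These cryo-EM dimensions may shift in stain.

Evidence for the lipid preference is limited, and findings differ among laboratories. Our assignments will therefore rest on these checks of our own batches.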